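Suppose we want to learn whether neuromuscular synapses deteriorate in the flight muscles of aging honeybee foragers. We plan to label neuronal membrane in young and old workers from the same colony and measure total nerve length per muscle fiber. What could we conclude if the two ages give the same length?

A membrane stain shows terminals whether or not they contain synaptic proteins. Equal length therefore cannot establish equal health. Indeed, females of several flight-impaired Drosophila mutants keep or gain flight muscle nerve length as their marker-positive fraction of terminals falls. Should bees behave similarly, tracing would miss the decline. So pilot a Synapsin antibody validated in bees, identify terminal swellings blind by membrane alone, and calculate 100 × positive swellings / all swellings per bee. Measure length and flight too. If the percentage falls with age while length holds, make markers primary.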